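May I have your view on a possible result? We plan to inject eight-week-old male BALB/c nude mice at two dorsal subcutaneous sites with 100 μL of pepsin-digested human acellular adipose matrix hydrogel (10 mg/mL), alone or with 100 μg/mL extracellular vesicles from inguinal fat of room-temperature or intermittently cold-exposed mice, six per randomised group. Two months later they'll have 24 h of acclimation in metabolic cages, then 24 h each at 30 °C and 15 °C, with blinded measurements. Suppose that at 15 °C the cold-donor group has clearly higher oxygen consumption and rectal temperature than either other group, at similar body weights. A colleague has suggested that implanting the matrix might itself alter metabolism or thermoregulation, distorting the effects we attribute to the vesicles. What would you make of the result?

Let's draw the three groups and mark what they share. Each receives the same matrix at the same sites. It could provoke inflammation or support new fat, so your colleague's mechanism is possible. To explain this result, though, it would have to act much more strongly in the cold-donor group. A shared effect cannot do that, and if those vesicles change how the matrix is remodelled, that is still a vesicle effect. We would only need sham animals to measure what the matrix does alone.

Next, could we be seeing differences in body size or heat loss? Weights are similar, and every group is hairless. Greater heat loss could raise oxygen consumption, but it would hardly raise rectal temperature too. Both rising together points to greater heat production.

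We can therefore reasonably conclude that cold-donor vesicles, delivered in this matrix, improve cold-induced heat production and temperature maintenance relative to room-temperature vesicles or matrix alone. A smaller gap at 30 °C would strengthen that reading. We haven't yet located the heat source, since the grafts total only 200 μL and host fat or muscle may contribute. Activity records and UCP1 measurements in grafts and host fat would be the useful follow-up.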